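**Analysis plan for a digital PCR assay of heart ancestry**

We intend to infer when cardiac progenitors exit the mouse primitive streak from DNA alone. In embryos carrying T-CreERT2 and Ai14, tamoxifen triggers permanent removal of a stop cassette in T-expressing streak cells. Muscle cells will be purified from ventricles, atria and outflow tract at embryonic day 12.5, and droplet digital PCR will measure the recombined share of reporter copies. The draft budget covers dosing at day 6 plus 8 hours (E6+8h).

Recombined share at that one time will not be used for ranking. In this genotype, E6+8h dosing recombines the reporter in most atrial and outflow muscle but only about a third of ventricular muscle, whose progenitors exit earliest. Even a perfectly precise assay would therefore put the first cohort last.

The budget will be extended to separate pregnancies dosed once at E6+8h, E6+21h, E7, E7+7h or E7+11h. For each region, we will plot recombined copies divided by total reporter copies against dosing time. The region whose signal vanishes first will be ranked earliest.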